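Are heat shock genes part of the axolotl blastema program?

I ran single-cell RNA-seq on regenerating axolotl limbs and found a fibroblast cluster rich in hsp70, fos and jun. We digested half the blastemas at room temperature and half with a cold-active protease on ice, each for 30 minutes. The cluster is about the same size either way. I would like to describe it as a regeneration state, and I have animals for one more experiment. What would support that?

Best answer: Add 10 mM 4-thiouridine to both 30-minute digestions, in the dark, to mark RNA made during preparation. Cells on ice can still transcribe heat shock genes and mount a cold-specific response, so your cluster's origin is unresolved. That evidence comes from one system, so replicate both protocols in axolotl.

Include unlabeled digestions to measure background and check that the dose leaves expression unchanged. If feasible, label intact animals for 30 minutes and homogenize their blastemas immediately. Genes highly labeled there too may simply turn over quickly, although injection can itself cause stress.

Fix cells in 80% methanol, add 10 mM iodoacetamide overnight at room temperature, and quench with DTT before making libraries. Count T-to-C conversions with base quality of at least 20, excluding genetic variants. Remove molecules carrying two or more, rebuild the counts, and recluster with unchanged settings. Try other thresholds too.

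If the cluster merges with other fibroblasts and its markers are weakly labeled in intact limbs, preparation probably created it. Persistence is less conclusive, because labeling is incomplete.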